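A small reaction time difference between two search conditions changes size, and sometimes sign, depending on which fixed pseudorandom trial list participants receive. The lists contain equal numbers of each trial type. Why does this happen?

Most likely the lists differ in what comes before each condition. Equal trial counts don't give equal transitions, and search is often tens of milliseconds faster when the target's colour or position repeats. Response repetitions and alternations matter too, and these effects build over several trials. If one condition gets more favourable histories in one list and fewer in another, a small difference can reverse. Because everyone on a list gets the same order, adding participants doesn't average the bias away.

The next candidate is position in the session. A condition that tends to fall early, or just after breaks, will look slower. Lists may also differ in the displays themselves, such as target eccentricity within each condition. Finally, if different people receive each list, the variation may just be sampling noise, so check the condition by list interaction and each list's confidence interval first.

To separate the other causes, tabulate for each list and condition the rates of feature, position and response repeats one to three trials back, the mean trial number and the target eccentricity. Add these predictors to a trial-level mixed model, including the interaction between position and response repetition. If the list differences shrink when one set goes in, you have your likely cause and an adjusted estimate of the effect. Calculate the history before removing errors or outliers, or you will label the wrong trials as neighbours.

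For the next run, generate a fresh random order and fresh displays for each participant, balance conditions within blocks, and save the seeds. Give 30 to 50 practice trials and discard the first one or two after each break. If lists must be fixed, use several in which each trial type follows every type equally often, and swap the condition assignments across participants. Avoid tight limits on run length, which make switches predictable. If the difference then settles near zero with a narrow interval, the original effect probably came from the lists.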